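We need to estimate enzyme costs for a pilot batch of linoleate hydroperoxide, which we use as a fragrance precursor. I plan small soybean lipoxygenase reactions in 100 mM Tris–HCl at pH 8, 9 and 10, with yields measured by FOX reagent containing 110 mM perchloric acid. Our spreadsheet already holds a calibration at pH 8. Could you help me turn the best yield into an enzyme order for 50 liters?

Your order depends on which pH wins and on its true yield, and the stored calibration could distort both. With your reagent, cumene hydroperoxide gives about 1.5 times the signal in Tris at pH 10 as at pH 8. If your product behaves similarly, you would overestimate the pH 10 yield by half and order only two thirds of the enzyme needed. More acid is no escape, since the gap is about twofold at 440 mM.

1. Freshly dilute your product to one concentration at all three pH values, in triplicate. Aim well above the blank but within the linear range.
2. Assay with a single reagent batch, subtracting each buffer's blank.
3. If the signals agree within acceptable error, use one curve. Otherwise, start with the most direct remedy, still to be proven in practice: separate linear curves of your product in each reaction buffer, matched for batch and concentration.
4. Convert each yield with its own curve and calculate product per milligram of enzyme.

Choose the pH from those figures, and divide your target amount of product by its yield per milligram to estimate the order.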